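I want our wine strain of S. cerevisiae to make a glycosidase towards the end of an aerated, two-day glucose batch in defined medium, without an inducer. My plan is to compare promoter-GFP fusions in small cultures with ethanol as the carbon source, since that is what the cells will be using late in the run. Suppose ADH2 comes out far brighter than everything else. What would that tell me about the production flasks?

It would tell me that ADH2 works on supplied ethanol, but I need to know what it does after glucose runs out. In CEN.PK in minimal medium, those are very different things: ADH2 is strong on fresh ethanol, yet roughly 30-fold weaker while cells consume the ethanol they made themselves. I can't assume that my wine strain shares this weakness, so it is a risk to check.

I need a time course in my production medium. I'll grow ADH2, SSA1 and HXT7 reporters with a GFP-free control, measuring fluorescence per biomass, glucose and ethanol through to 48 hours. Alongside, I'll grow the ADH2 reporter on 2% v/v ethanol in the same vessels and base medium, and read it at mid-log.

If ADH2 is bright only on supplied ethanol, my strain has the gap too. If it is dim in both, I'll check the construct, buffer and medium. If it is strong after the shift, I'll keep it. Otherwise, since I can tolerate some early expression, I'll start with SSA1 and confirm with the glycosidase itself.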